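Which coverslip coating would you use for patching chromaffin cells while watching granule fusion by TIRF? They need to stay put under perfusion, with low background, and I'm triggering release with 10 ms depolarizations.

I'd use poly-D-lysine on clean No. 1.5 glass. It holds chromaffin cells well, adds almost no fluorescence, and is thin enough to keep the footprint within the evanescent field.

1. Clean the glass with ethanol and water, then plasma treat it if you can.
2. Apply 0.1 mg/mL poly-D-lysine (70 to 150 kDa) for 30 to 60 minutes at room temperature.
3. Rinse three times with sterile water, since free polymer is toxic, and dry in the hood.
4. Let the cells attach in a small drop for 30 to 60 minutes before adding medium, and record over the next one to three days.
5. Perfuse at about 0.5 to 1 mL/min, with the inlet pointing away from the cell.

If cells spread poorly, add laminin at 5 to 10 µg/mL over the polylysine for an hour at 37 °C. A thin layer of adsorbed collagen is a good alternative for longer bovine cultures. Avoid thick collagen or Matrigel, which can lift cells out of the field.

A 10 ms pulse releases relatively few granules, and you see only those in the footprint, so many sweeps may show no fusion. Before blaming the coating, check the calcium current and try a 100 ms pulse or a short train.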